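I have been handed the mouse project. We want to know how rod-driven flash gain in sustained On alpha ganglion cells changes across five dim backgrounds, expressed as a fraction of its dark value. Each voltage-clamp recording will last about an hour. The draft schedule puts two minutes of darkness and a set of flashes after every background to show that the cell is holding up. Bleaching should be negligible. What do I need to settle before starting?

Those interleaved blocks only help if a healthy cell repeats its dark gain. In macaque On parasol cells, a circuit nonlinearity suppresses weak responses in darkness and seems to weaken after light, even without appreciable bleaching. Later dark responses can grow and conceal rundown. That evidence is limited and comes from another species, so I need to test mine.

I will record several flash strengths in fresh tissue before any background. Straight afterward I will establish a dim reference, trying 0.05 isomerizations per rod per second and keeping it only if responses repeat and double when the flash doubles. That reference, with a fixed flash, will follow every test background. Gain is the baseline-subtracted response divided by flash strength, and I will drop stretches where reference gain shifts persistently beyond trial-to-trial uncertainty.

In pilot cells I will also revisit darkness. If dark gain changes while the reference holds, darkness cannot serve as my health check. Meanwhile, only the first dark measurement goes in the denominator, with its flash strength stated.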